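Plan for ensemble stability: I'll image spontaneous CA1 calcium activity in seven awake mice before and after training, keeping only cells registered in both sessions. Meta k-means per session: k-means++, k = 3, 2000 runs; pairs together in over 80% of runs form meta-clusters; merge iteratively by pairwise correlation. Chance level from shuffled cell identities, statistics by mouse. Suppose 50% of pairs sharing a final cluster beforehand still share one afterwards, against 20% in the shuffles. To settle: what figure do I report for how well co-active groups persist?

The 50% needs to be read against chance, because some pairs will land together again simply through cluster sizes. Shuffling cell identities keeps the number and sizes of the clusters, so 20% is the appropriate baseline.

Could starting from k = 3 be dictating the groups? That would be a serious concern if I took the partition from a single run. Here, each run only votes on which cells belong together. Pairs joined by an arbitrary boundary tend to separate across 2000 starts and miss the 80% threshold, and the surviving meta-clusters are then merged according to their activity correlations. The final number is therefore not fixed at three. Indeed, three equal clusters covering all the cells would give a chance level of about 33%, whereas 20% is what roughly five equal clusters would give. The settings can influence how finely groups are drawn, as with any clustering, but the shuffles inherit that same granularity. Since the sessions are clustered separately, the choice of k cannot by itself make the same cells reunite above chance. I can keep it and state it in the methods.

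The excess over chance is 50 − 20 = 30 percentage points, or 2.5 times the shuffled rate. Scaled to the available room above chance, it is (0.50 − 0.20)/(1 − 0.20) = 0.375, where zero means chance and one means that every pair is retained. I'll calculate the observed and shuffled values within each mouse, test the seven paired differences, and give a confidence interval across mice, since pairs sharing cells are not independent.

I'll report that, among cells registered in both sessions, 50% of co-clustered pairs remained together after training, against 20% by chance. That is partial persistence, 30 percentage points above chance.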